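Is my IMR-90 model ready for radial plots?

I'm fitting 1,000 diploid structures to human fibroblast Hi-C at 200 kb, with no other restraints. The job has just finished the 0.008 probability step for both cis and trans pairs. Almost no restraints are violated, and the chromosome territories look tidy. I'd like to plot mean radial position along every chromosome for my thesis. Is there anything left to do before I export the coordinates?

Best answer: Yes, keep going until the trans cutoff reaches about 0.002. You can leave cis where it is. At 0.008 you require a contact to occur in eight of your structures, which excludes the huge number expected in just two to seven. None matters much alone, but collectively they pull chromosomes into position. Without them, you can get tidy territories at the wrong radii, with A and B compartments too mixed. Your violation count only grades the restraints you supplied.

Add further steps, say 0.006, 0.004 and 0.002, cycling between contact assignment and coordinate optimization until each converges. Do this from independent starts too. Overlay the radial plots and compare compartment segregation. If changing the step has a bigger effect than changing the start, you still have cutoff dependence.

Treat 0.002 as a working value, since it hasn't been established for noisy libraries. Test your plots against lamin DamID, TSA-seq or imaging that you haven't fitted. Fibroblast nuclei are flat, so consider adding DamID restraints as well, and validate with something else if you do.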